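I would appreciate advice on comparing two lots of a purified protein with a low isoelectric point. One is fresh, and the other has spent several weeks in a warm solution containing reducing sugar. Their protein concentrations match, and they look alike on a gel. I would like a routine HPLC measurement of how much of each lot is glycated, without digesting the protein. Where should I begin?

Most people would reach for a boronate column with 250 mM ammonium acetate and magnesium. With acidic proteins, that recipe can also trap unmodified molecules, so glycation reads high. After removing free sugar, try 100 mM ammonium acetate alone at pH 8.6. Run both lots, reducing salt to shrink the fresh lot's bound peak, and stop before replicates become erratic. Allow about 400 mM sorbitol for complete elution, then report each lot's bound share of total peak area. Proteins differ, so confirm by mass spectrometry that the flow-through holds little glycated material.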